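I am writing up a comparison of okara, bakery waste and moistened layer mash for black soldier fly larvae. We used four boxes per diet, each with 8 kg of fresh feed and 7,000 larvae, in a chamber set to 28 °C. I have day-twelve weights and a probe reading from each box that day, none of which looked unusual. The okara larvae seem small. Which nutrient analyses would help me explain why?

Ordinarily one would search the okara for a deficiency, but that assumes all larvae grew at the same temperature. Bulk feeds generate heat, some within days and others only near the end. A mid-run difference of 20 °C or more can disappear by day twelve, leaving your readings unremarkable.

For this manuscript, say that temperatures before harvest were not recorded and that either heat or nutrition could explain the small larvae. Then proceed as follows.

1. Repeat the comparison, measuring the core of all twelve boxes at least once a day from the moment feed goes in. Give this priority over further assays.
2. At each visit, weigh some larvae, measure pH, probe the edges and note where the larvae congregate.
3. Put these records on one time axis, and see whether the okara larvae fall behind during or following a hot spell.
4. If temperatures diverge, run cooled and uncooled boxes of all three diets with identical ration, moisture and density. Provided the cooled curves coincide, a smaller okara deficit points to heat.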